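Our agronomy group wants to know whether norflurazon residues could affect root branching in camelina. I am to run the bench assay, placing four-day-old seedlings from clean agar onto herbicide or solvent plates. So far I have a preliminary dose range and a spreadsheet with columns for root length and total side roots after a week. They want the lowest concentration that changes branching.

That spreadsheet could make an active dose look harmless. Norflurazon inhibits phytoene desaturase, and in transferred Arabidopsis such inhibition produces more laterals on the root already there and fewer on what grows next. The gain seems to follow a short-lived rise in auxin. Added together, gain and loss can resemble no effect.

I will therefore dot the plate at every root tip on transfer and photograph daily. The sheet needs an emerged lateral count and a length for each side of the dot. Around the third or fourth day, I will compare upper with upper and lower with lower against solvent, then report the lowest dose that reliably changes either count. Looking only below the dot would overlook stimulation, and a greater number above it cannot be explained by a smaller denominator. Any overall density will use the length from the root–shoot junction to the youngest emerged lateral.

I cannot assume camelina shares the Arabidopsis pattern or schedule. I will follow both regions for the full week in a pilot before fixing the scoring day.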